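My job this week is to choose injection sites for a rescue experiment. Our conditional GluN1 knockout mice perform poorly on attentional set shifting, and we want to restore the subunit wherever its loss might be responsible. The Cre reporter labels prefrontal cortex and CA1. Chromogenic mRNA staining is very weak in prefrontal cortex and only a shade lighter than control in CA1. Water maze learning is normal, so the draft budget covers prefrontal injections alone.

I cannot drop CA1 yet. Cre acts cell by cell, and nonlinear staining of a packed layer could conceal receptor loss in half the neurons while the rest support maze learning. Before choosing sites, I will patch CA1 cells from several knockouts and floxed controls in magnesium-free solution with glycine and GABA blockers. Positive cells have slow events that survive 20 µM NBQX and vanish in 50 µM D-AP5. Negative cells have only fast events, which NBQX eliminates. If controls score positive and many knockout cells score negative, CA1 remains a candidate.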